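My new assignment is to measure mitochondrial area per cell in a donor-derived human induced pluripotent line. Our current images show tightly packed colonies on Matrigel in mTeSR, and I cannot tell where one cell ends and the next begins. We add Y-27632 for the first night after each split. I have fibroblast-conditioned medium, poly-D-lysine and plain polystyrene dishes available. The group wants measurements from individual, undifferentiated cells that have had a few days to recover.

I need cells that attach without joining up, and human ES cells offer a starting point. Seeded sparsely in conditioned medium with continuous 10 µM Y-27632, they settle onto untreated polystyrene and self-renew largely as individuals. ROCK normally restrains myosin phosphatase, so inhibiting it reduces myosin II activity and loosens junctions. That knowledge comes from one laboratory and may not carry over to induced pluripotent cells. I need a pilot.

Simply extending our overnight dose may fall short, because ES colonies on Matrigel can persist at 10 µM. Simply moving to bare plastic would be worse, because ES cells fail to attach there in mTeSR. My main decision is the pairing of surface and medium.

1. I will try untreated plastic with conditioned medium and 10 µM first. My alternatives are poly-D-lysine with mTeSR and 10 µM, where clustering is more likely, and Matrigel with conditioned medium and 20 µM. Our usual colonies will be the control.

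2. I will dissociate with trypsin-EDTA, plate about 10,000 cells/cm² and include inhibitor at every feed.

3. I will image the dish surface on days 2–3 and check that our optics resolve mitochondria through the plastic. Continuing cultures will be split every 3–4 days to limit clusters.

4. After staining, I will divide the number of Oct3/4-positive cells with linear E-cadherin at shared borders by the total Oct3/4-positive count. I need about 50–100 cells in at least five areas, in three independent experiments. I will choose a dose and density that put this index well below the colony value.

5. I will verify Oct3/4, Nanog, three-germ-layer potential and the return of colonies on Matrigel after withdrawal.

If our line passes, I can start measuring, using identical conditions across samples in case the treatment itself affects mitochondria.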